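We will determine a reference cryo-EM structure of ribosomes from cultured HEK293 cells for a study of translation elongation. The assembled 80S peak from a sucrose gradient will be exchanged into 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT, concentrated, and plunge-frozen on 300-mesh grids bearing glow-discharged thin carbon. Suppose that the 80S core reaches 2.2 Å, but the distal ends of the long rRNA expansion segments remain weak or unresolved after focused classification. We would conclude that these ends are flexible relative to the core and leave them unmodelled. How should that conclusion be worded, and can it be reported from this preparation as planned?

Your core and your expansion segment tips come from the same particles and pass through the same gradient, buffer exchange and electron exposure. A 2.2 Å core therefore makes poor imaging or global misalignment an implausible explanation for the weak ends. What distinguishes the tips is that they lie far out on RNA arms with few anchoring contacts, where small bends produce large displacements. Continuous motion of so little mass can readily defeat focused classification.

The tips are also more exposed to nucleases, and a nicked ribosome still sediments at 80S, so the gradient cannot certify intact RNA. However, nicks generally leave base-paired arms attached, and wholesale removal of several ends would require substantial digestion. Your preparation includes no nuclease treatment, and fully intact arms would be expected to fade in just this way. Leaving them unmodelled makes no claim about their covalent integrity.

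Every particle also shares the carbon support and the buffer, so comparing classes would not expose an effect of either. Carbon could hold the arms in assorted positions, while purification could remove partners that anchor them in cells. Your potassium and magnesium concentrations are conventional and give no reason to suspect unfolding. These influences might change which positions are occupied, but an arm that adopts several is still flexible. They would matter for a claim about the range or function of movement during elongation, which you are not making.

You can report this from the preparation as planned, and I am confident in the interpretation. Write: “The distal regions of the long rRNA expansion segments remained weak or unresolved after focused classification, consistent with flexibility relative to the 80S core in this preparation, and were therefore not modelled.”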